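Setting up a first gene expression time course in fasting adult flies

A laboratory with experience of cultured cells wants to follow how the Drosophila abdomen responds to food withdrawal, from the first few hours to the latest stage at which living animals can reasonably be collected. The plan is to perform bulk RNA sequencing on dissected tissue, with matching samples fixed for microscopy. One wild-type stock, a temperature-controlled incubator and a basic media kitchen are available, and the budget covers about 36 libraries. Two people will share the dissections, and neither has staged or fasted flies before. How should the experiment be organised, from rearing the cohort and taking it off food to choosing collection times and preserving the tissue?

Run a survival pilot first, then use six conditions with six replicates each. Fasting survival ranges from about two days to over a week with stock, sex, diet and fasting medium, so your own curve must set the late collections.

1. Rear at consistent, uncrowded density on one recipe, at 25°C and about 60% humidity with 12 hours of light daily. Collect adults emerging within 24 hours, allow two days for mating, then sort 20 per vial. Fast at five to seven days old, at least two days after anaesthesia. Males are simpler, while females give more tissue but add reproductive effects.

2. Tip flies without anaesthetic onto 5 ml of 2% agar containing only the salts, trace metals and acetate buffer of the holidic (chemically defined) diet, replaced daily. Do not use PBS, because flies can die on it before their reserves run out, cutting off the late response. Transfer fed controls to fresh food simultaneously.

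3. Pilot with 100 flies, scoring three times daily, and practise dissections meanwhile. Run another 100 on 1% agar in deionised water, since the advantage over this simpler medium is less certain, and use it if survival matches. Set the last collection at about 10 to 20% mortality, since later survivors are a selected group.

4. Collect at zero, 6 hours fasted, 6 hours fed, 24 hours fasted, and a late point both fasted and fed. Make that point a multiple of 24 hours to match circadian time. If resolution matters more than sensitivity, use nine conditions with four replicates.

5. Rear three independent batches, each supplying two replicates per condition, one per dissector. Pool ten abdomens from a separate vial for each library, taking only walking flies, and set up twice the number needed.

6. Dissect in cold PBS within a 30-minute window, removing gut and gonads. The remainder includes fat body, oenocytes, heart and muscle. Homogenise in TRIzol and store at −80°C.

7. For microscopy, open sibling abdomens and fix in 4% formaldehyde for 20 to 30 minutes before removing organs, which keeps the fat attached. Fix extras through day seven if survival allows, since the early shift of lipid from fat body to oenocytes can partly reverse.

8. Prepare poly(A) libraries together, aiming for 20 million reads each. Fly 28S rRNA naturally splits, so judge quality from the trace rather than the RIN.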